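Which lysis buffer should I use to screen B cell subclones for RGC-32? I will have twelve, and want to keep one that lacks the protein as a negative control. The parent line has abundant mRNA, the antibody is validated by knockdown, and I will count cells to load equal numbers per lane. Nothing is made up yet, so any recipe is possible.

Best answer: Uneven loading is what most replies will warn about, but your cell counts take care of it. Think instead about what happens when you select for a missing signal. Any step that recovers only part of the target will hand you low producers disguised as nonproducers. Your chosen subclone could contain RGC-32, and you would later dismiss its real signal as background.

Even direct lysis in 4% SDS has this weakness for RGC-32 in B cells. Apparently negative cells can show a band when the buffer also contains 300 mM NaCl, for reasons that remain unproven.

Prepare 4% SDS sample buffer in two versions, one with 0.6 mL of 5 M NaCl replacing water in each 10 mL. Don't substitute KCl, which precipitates SDS. Try both on equal pellets from a few subclones and a known expresser, handled identically and blotted together. If salt consistently gives more signal, screen all twelve with it before choosing your control.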